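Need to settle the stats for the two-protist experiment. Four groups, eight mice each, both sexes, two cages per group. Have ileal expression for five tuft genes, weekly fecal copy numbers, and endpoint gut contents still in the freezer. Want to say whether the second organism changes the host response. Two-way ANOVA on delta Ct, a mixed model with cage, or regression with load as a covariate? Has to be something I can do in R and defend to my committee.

Use the mixed model on delta Ct, with the two organisms as crossed factors and cage as a random effect. I'm assuming your groups are uninfected, each organism alone, and both. Cagemates share protists and microbiota, so an ordinary two-way ANOVA on 32 mice overstates your replication.

With lmerTest, fit lmer(score ~ A * B + sex + (1 | cage)), giving every cage a unique ID. For score, average the five genes' negative delta Ct values per mouse, so higher means more expression. This gives one primary test, with individual genes as Holm-adjusted secondary results.

Use emmeans with Kenward-Roger degrees of freedom for your main contrast, co-infected versus the first organism alone. Report the fold change (2 raised to the difference) and its confidence interval. The interaction answers a separate question, whether the effects depart from additivity on the log scale.

Your committee will probably raise these points:

- You have only eight cages. If each group has one male and one female cage, about three degrees of freedom remain for treatment tests, and you can't usefully test sex-specific effects. A nonsignificant result will be inconclusive.
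- The cage variance may be estimated as zero. Keep the design in the analysis by also running lm(score ~ A * B + sex) on the eight cage means, which is essentially equivalent when balanced and easy to defend.
- Load shouldn't be in the primary model, because the second organism may act by changing it. Add log load in a secondary analysis of mice carrying the first organism, and treat that as exploratory. Groups sharing one line fit a load explanation, while a gap at comparable loads suggests an additional mechanism.

For that load covariate, run species-specific qPCR on the frozen contents, using cecal contents if you have them. With Tritrichomonas, fecal copies can hold steady while cecal load falls, and ileal contents give erratic qPCR results. Cecal load is the likelier of these to track ileal tuft expression, which you can check by plotting score against cecal and fecal copies separately.

Analyze weekly shedding separately, using log10 copies with group, week as a factor, their interaction, and random effects for cage and mouse.

Plot every mouse, colored by cage. If the result is borderline, repeat with more cages of two or three mice each.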